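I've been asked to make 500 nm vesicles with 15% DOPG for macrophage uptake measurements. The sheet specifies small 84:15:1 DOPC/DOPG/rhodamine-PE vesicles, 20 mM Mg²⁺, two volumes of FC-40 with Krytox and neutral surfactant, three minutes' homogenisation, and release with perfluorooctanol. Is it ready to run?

I notice that I keep one phase, yet label it with the whole input's composition. Anything that recovers molecules unequally will falsify that label. I remember that cartridges for extracting river organic matter let most charged molecules slip through at natural pH, so the extract misrepresents the river.

My cartridge is the emulsion, though its preferences have to be measured. It returns DOPC and dye about a third as well as DOPG, probably losing them to the oil. I'd be attributing uptake to 15% DOPG while feeding cells more negative vesicles with around 35%.

So I need a pilot first, with internally standardised LC-MS before and after. I'll divide each target fraction by its relative retention and rescale. Expecting about 5.5% starting DOPG, an untested estimate, I'll try 4%, 6% and 9% and choose by finished composition.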